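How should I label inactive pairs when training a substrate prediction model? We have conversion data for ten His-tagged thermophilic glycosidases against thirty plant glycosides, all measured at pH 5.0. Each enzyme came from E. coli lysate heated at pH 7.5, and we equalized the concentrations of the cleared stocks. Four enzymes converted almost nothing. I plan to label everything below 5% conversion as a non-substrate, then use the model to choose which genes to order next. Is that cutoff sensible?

Validate those negatives before choosing any cutoff. An enzyme can survive heating near neutrality and still mostly fall out of solution at pH 5.0. Your model could then learn which preparations precipitate and steer you away from useful genes. Equalizing the neutral stocks doesn't protect against this.

Incubate each preparation at the assay's pH, concentration and temperature for its full length. Spin it, compare pellet with supernatant by SDS-PAGE, and test a known substrate. Support for this concern comes from a single unrelated enzyme, so retain the data from any preparation that passes.

For those that fail, mark the negatives as missing and remake the enzyme without heat. Bind cleared lysate to nickel or cobalt resin, wash with neutral buffer, and elute at pH 7.4 with about 240 mM imidazole. Desalt into neutral buffer, since imidazole can inhibit glycosidases. Introduce the acid only when setting up reactions, and verify the final pH. Repeat the solubility check and rerun all thirty compounds. Assign non-substrate labels only where the enzyme was demonstrably soluble and active.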